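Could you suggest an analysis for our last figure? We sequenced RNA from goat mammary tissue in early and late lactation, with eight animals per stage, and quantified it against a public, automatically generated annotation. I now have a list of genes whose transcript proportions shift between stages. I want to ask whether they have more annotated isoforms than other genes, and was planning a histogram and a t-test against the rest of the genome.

The largest transcript count in an annotation can reflect a software limit. In release 112 of Ensembl's Atlantic salmon annotation, for instance, counts end at ten, and a cap is the suspected but unproven cause. Should your goat file behave similarly, a t-test would treat lower bounds as exact numbers.

Begin with the full annotation, before any filtering. Count unique transcript IDs for each gene and list how many genes have each value. Does the list trail off into scattered large values, or hit a wall at a small or round number? A wall with many genes against it is especially suspicious. If you have goat long reads or a second annotation, see whether those genes go higher there. With a trailing tail, no exclusion is needed.

If there is a wall, make it the final histogram bin and mark it "or more". Beside the plot, print the proportion of each group in that bin. Calling this proportion p, the group's mean is too low by p × e, where e is the unknown average number of isoforms omitted from those genes. Hypothetically, p = 0.2 and e = 3 would conceal 0.6 isoforms per gene.

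Calculate means only after setting those genes aside in both groups, while retaining them in the lactation expression analysis. Describe these as means for genes below the limit. They will be lower still, and there is no demonstration that they are less biased.

Whatever the tail looks like, replace "the rest of the genome" with genes that passed your usage filters. A gene with one isoform could never have shifted its proportions.

Finally, bin genes by expression and obtain a Wilcoxon p-value by permuting group labels inside the bins. Where there is a limit, test once with the top genes omitted and once with them sharing the highest rank. If the answers conflict, say in the legend that the result rests on genes with uncertain counts. Either way, the figure describes the annotation and cannot establish how many isoforms goats make.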